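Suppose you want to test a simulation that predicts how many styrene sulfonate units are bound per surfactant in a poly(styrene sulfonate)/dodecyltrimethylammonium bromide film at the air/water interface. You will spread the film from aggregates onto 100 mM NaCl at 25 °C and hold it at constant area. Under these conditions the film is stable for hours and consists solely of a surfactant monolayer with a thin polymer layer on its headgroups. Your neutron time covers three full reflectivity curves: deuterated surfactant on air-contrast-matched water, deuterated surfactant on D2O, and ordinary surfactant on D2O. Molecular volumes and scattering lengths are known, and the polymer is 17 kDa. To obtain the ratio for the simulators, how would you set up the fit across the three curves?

When the aggregates reach the surface, some material spreads and some can escape into the salt solution. The mixing ratio therefore cannot tell you the film's composition. Nor can charge balance, because chloride can neutralise headgroups and sodium can accompany spare sulfonates. The two surface amounts must be fitted independently.

Now consider where each component ends up. The chains sit in air, the headgroups sit in water, and the polymer lies against them, perhaps partly between them. Leftover aggregates or extra layers would spoil that picture, but your stated structure excludes them. Drift is unlikely in a film stable for hours, and neither component has hydrogens that exchange with D2O.

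Then ask what the neutrons register. Deuterated surfactant on matched water mainly fixes the surfactant amount, although the polymer contributes and must stay in that model. Ordinary surfactant on D2O reveals how much heavy water the headgroups and polymer displace. The remaining curve ties down their positions. A thin polymer layer will have thickness and volume fraction trading against each other, but you need only their product, which should be better determined.

The avoidable error is letting headgroup volume pass for polymer. Requiring one headgroup per chain closes that route. The 17 kDa mass causes no difficulty, since you are counting repeat units.

I would fit all three curves simultaneously with one shared structure of chains, hydrated headgroups and hydrated polymer, changing only the known isotopic scattering lengths. Fix the chains at liquid density, the headgroup thickness at its molecular size, and the roughness near the capillary wave value. Multiply polymer fraction by thickness, divide by the repeat unit volume, and divide again by the surfactant number per area. Take the uncertainty from the joint parameter distribution, and check once that allowing polymer among the headgroups leaves the total unchanged. I am fairly confident in the resulting ratio, and less so in the polymer thickness.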